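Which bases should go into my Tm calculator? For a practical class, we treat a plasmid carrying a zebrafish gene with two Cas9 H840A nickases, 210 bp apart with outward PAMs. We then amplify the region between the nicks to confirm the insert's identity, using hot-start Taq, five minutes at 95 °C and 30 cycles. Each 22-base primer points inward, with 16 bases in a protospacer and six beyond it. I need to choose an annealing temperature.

Enter all 22 bases, with the salt and primer concentrations of your PCR mix. Start annealing about 3–5 °C below the lower of the two Tm values, or follow the supplier's calculator.

Your layout resembles one where you would count differently. In Cas9-initiated amplification near 37 °C, the nickases seem to remain attached, and Klenow stops at the edge of the opposite complex. Only the bases that a primer carries beyond its protospacer can pair with the resulting short strand. In that reaction, those bases alone must have a predicted Tm over 50 °C.

Your program, however, begins with five minutes at 95 °C. That denatures ordinary Cas9 and releases the DNA before Taq starts working. Each primer's template strand is also continuous through the far protospacer, because the nick at that end is in the other strand. Extension therefore produces a complete binding site for the partner primer.

Keep the primers as they are, include a water blank, and run an annealing gradient if you see extra bands.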